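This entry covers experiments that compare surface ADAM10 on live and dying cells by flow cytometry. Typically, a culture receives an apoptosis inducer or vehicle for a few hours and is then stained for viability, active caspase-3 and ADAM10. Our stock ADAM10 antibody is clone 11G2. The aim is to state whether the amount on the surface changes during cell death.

1. Never rely on 11G2 alone. Expect that apoptotic T cells may look almost negative even while shedding through ADAM10 increases. The working explanation, not yet proven, is that phosphatidylserine draws the disintegrin domain toward the membrane, beyond the antibody's reach. Neither titration nor isotype subtraction corrects this.
2. Choose an extracellular tag or a second extracellular epitope. Because either could also be concealed, verify it using knockout cells and denaturing blots of biotinylated surface protein from sorted populations.
3. Apply each reagent to cold, unfixed cells with fixable viability dye and annexin V in calcium buffer. Leave annexin V out of one tube to detect interference.
4. Only afterward fix, permeabilize and stain caspase-3, so that internal ADAM10 stays unlabeled.
5. Gate out leaky cells and compute R = (apoptotic signal − apoptotic background) / (live signal − live background), which puts both reagents on one scale.
6. Read comparable declines as evidence of surface loss, and a much smaller 11G2 ratio as evidence of masking. Without an independent measurement, report "11G2 epitope accessibility" and leave abundance undetermined.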